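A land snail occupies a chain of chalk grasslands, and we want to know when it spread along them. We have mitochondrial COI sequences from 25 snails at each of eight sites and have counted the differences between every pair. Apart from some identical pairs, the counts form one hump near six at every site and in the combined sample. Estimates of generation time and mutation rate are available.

Two lineages separated for t generations accumulate about 2μLt differences, with L sites mutating at rate μ per site per generation. Pairs with recent local ancestors sit near zero, while pairs tracing to the expansion cluster around τ = 2μLt. Two expansions could leave two nonzero peaks, and a single-expansion model could pass while following only the dominant one. These snails show one, both locally and pooled, so fit Arlequin's spatial expansion model as usual. If it fits, convert τ and its bootstrap limits using years = τg/(2μL), where g is years per generation.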